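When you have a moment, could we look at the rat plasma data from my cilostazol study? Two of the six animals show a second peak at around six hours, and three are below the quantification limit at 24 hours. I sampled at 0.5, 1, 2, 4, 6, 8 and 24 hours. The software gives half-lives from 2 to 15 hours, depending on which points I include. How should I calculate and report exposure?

Use noncompartmental analysis and make AUC from 0 to 8 hours your main comparison, provided all six are quantifiable through then. Report it with observed Cmax and Tmax. Your sampling can't support a reliable half-life in every rat.

- Calculate each animal separately using linear-up, log-down trapezoids. Give individual values, mean and SD, with median and range for Tmax.
- Keep the second peaks, which plausibly reflect delayed absorption of a poorly soluble drug.
- Report AUClast with its end time, treating the unquantifiable 24 hour samples as missing. Avoid pooling areas that end at different times.
- If you need AUC to 24 hours, calculate it with those samples set to zero and then to the quantification limit, using a linear last segment, to show how much the assumption matters.
- Report half-life only with at least three declining points after the last peak and adjusted R² of at least 0.8, and AUC to infinity only if extrapolation is also under 20%. Otherwise write "not estimable", as for both double-peak rats.

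Show individual semilog plots, and note that the 8 hour area misses late absorption. Next time, add samples at 10 and 12 hours.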